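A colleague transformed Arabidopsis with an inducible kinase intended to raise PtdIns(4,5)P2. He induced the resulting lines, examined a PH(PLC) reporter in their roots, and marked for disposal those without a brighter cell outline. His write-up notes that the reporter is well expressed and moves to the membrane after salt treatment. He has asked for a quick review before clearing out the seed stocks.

Please save those seeds, because the rejected lines may include your best. In roots, PH(PLC) can remain in the cytosol while an induced kinase produces a very large amount of PtdIns(4,5)P2. Good expression does not exclude this. Nor does the salt control, since responding to one stimulus does not establish that the reporter detects lipid made another way.

Redo the selection biochemically, covering every line and the parent. Radiolabel at least three induced and three mock replicates with ³²P, separate the lipids by thin-layer chromatography, and express PtdInsP2 and PtdInsP relative to total labeled phospholipid. Retain lines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio increase consistently beyond the parent's response, provided their uninduced levels look parental. If you cannot use isotopes, find a collaborator or arrange mass spectrometry.

For microscopy, look for the PtdIns4P reporter PH(FAPP1) leaving the plasma membrane, which corroborates kinase activity. Avoid using brefeldin A to bring out weak PH(PLC) recruitment, as it disturbs trafficking and phosphatase localization.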